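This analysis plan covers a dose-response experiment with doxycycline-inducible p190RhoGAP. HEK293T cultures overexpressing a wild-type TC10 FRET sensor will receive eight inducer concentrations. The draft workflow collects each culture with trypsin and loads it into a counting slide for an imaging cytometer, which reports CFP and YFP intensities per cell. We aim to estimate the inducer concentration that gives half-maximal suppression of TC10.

Each ratio arises from the sensor's state at the moment of imaging, which reflects handling as well as induction. Trypsin treatment can by itself shift this sensor from almost fully on to baseline. Counting slides could therefore yield a flat curve even when the GAP works well.

We will instead image the cells still attached to coated glass, using widefield ratio imaging. Each run will include uninduced cells, sensor alone, both active and inactive mutant sensors, and a sensor-free blank. Under CFP excitation, R will be background-subtracted YFP divided by background-subtracted CFP, scaled as (R − R_inactive)/(R_active − R_inactive).

We will fit scaled values against dose only if uninduced cells start high and a p50RhoGAP control lowers the signal. A start near zero makes a flat curve uninformative. Midpoints will be estimated from at least three independent transfections.

Because evidence for the handling effect is limited to one sensor and cell line, we will first compare attached and trypsinized samples of our own cultures alongside the mutants. If the drop holds, counting slides will be reserved for GEF titrations, which benefit from starting low.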